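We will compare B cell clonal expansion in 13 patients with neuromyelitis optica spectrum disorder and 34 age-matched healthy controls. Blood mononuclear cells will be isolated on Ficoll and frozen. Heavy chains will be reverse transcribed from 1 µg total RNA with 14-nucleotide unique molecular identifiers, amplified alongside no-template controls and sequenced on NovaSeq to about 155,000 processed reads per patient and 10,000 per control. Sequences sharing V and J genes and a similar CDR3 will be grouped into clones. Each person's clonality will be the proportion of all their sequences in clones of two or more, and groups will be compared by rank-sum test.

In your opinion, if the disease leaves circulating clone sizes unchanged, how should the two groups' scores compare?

Patients should score higher, probably significantly so, even with identical underlying clone sizes. They are being sequenced about 15 times more deeply, and this score rises with depth.

A sequence counts as clonal only when another member of its clone is also sampled. At 10,000 reads, many real clones appear once and are scored as singletons. At 155,000 reads, far more appear at least twice. Expressing the result as a proportion does not remove that effect, and neither does equal RNA input. Molecular identifiers collapse PCR duplicates, but deeper sequencing still recovers more distinct transcripts from each clone, including several from one cell. Because depth follows diagnosis, the rank-sum test would report this technical difference as a group difference.

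Repeatedly subsample everyone to the same number of identifier-collapsed molecules, then redo the clustering and scoring, or sequence the controls to matching depth. Comparable B cell input would also help. With sampling matched, unchanged clone sizes should give similar scores, and only a difference that persists would support disease-associated expansion.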